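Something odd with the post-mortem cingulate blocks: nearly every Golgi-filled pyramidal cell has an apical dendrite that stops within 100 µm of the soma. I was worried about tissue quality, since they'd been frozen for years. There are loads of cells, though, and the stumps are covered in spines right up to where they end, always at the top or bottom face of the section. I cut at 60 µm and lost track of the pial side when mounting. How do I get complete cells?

Cut thicker sections, perpendicular to the pial surface. Your tissue sounds fine: plentiful cells with spiny dendrites that end exactly at a section face have been cut off by the knife. Degraded dendrites would bead or fade out within the section. At 60 µm, a dendrite starting mid-depth and tilted by only about 20 degrees leaves the section within 100 µm.

For the next block:

- Find the pia under a dissecting microscope, using the grey and white matter boundary as a guide. Choose a straight stretch of cortex, since apical dendrites fan out where it curves.
- Trim a flat face at right angles to the gyrus's long axis and mount on that, so every section runs from pia to white matter. Notch one white matter corner and photograph the block to keep track.
- Cut at about 200 µm, ideally on a vibratome. You can go to 250 or 300 µm if the staining is sparse enough and your objective has the working distance. If you only have a cryostat, try 150 to 200 µm in well-cryoprotected tissue.
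- Develop the first two or three sections before cutting the rest. Apical dendrites should run towards the pia for several hundred micrometres with little refocusing. If they all dive the same way, adjust the block angle and test again.
- Lengthen the dehydration and clearing steps for the thicker sections, and use enough mountant to avoid drying at the edges.

Trace cells with somata in the middle third of the section, and set a truncation rule beforehand. Even at this thickness, human pyramidal cells will lose some branches, and complete deep-layer cells usually need reconstruction across serial sections, so keep yours in order.

Any remaining impregnated tissue can simply be remounted and recut. The existing slides are still useful for spine density on proximal segments, provided you can identify the layer and compare equal distances from the soma.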